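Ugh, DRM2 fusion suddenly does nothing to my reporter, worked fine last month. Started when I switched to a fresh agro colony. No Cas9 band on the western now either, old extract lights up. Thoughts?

Your new colony probably carries a rearranged plasmid or lacks it altogether. The old extract shows that the western works, so go back to the glycerol stock that worked, or retransform with verified plasmid.

Infiltrate two or three colonies alongside the suspect one, and blot at two to three days. Meanwhile, PCR across Cas9 and the DRM2 junction, since antibiotic resistance can survive a deletion. Whole-plasmid sequencing after rescue into E. coli will catch smaller changes.

If the plasmid is intact, suspect poor delivery by that clone. Use fresh competent cells with full selection, then infiltrate at OD600 0.3 to 0.5 after two hours in 150 µM acetosyringone, including p19 if you did before.

Freeze several aliquots of whichever culture restores the band.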